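A fluorescent tag, introduced as a harmless control, can kill cells that dispose of faulty proteins poorly. If survival with a toxic protein is divided by survival with the tag, both numbers are low, and the most vulnerable cells appear to be coping.

Yeast workers meet something similar when they warm cells for an hour to switch off a temperature-sensitive protein. The warming can itself suppress the granules that form on starvation, so a defective mutant looks no worse than warmed normal cells. In both cases the control has already moved in the direction being tested.

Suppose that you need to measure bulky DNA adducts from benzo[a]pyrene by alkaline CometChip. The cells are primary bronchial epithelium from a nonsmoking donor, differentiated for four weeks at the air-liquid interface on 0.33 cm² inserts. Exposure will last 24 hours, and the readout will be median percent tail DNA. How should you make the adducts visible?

Adducts show up when hydroxyurea (HU) and cytarabine (AraC) stall their repair as strand breaks, so your controls will be drugged too. Whatever a shared treatment adds to the baseline comes out of the available range. Like the tag and the warming, the inhibitors can mimic the effect you seek, making benzo[a]pyrene look weak. You cannot just omit them, because the adducts may then go undetected.

The standard 1 mM HU with 10 µM AraC suits monolayers but raises damage in differentiated vehicle controls, for unknown reasons. Work downward from it.

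1. Pilot 0, 0.125, 0.25, 0.5 and 1 mM HU in the basal medium, with AraC at one hundredth of each concentration.
2. Test each with vehicle and with 0.57 µg/cm² benzo[a]pyrene, applied apically as 25 µL of 30 µM.
3. Choose a nontoxic pair that reveals damage while controls stay near 20% tail DNA. Expect this at around 0.25 mM HU and 2.5 µM AraC.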